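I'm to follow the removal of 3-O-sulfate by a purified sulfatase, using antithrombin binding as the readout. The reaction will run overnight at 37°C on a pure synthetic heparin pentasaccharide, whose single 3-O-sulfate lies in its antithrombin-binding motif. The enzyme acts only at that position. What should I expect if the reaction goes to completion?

I'd be inferring that a modification is gone because one selective binder stops responding. That fails when the sample holds other forms that the binder can't see. In HS3ST1 knockout cells, for instance, antithrombin binding can reach background and other isoforms' transcripts be undetectable while most measured 3-O-sulfated material remains.

But that requires a mixture of motifs. My tube holds one defined molecule with one 3-O-sulfate, and high-affinity antithrombin binding depends on that very group. There is no second form to overlook.

I expect high-affinity binding to disappear, and I can read that as loss of 3-O-sulfate. I'll run the usual binding assay alongside a no-enzyme control and report the fall directly.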